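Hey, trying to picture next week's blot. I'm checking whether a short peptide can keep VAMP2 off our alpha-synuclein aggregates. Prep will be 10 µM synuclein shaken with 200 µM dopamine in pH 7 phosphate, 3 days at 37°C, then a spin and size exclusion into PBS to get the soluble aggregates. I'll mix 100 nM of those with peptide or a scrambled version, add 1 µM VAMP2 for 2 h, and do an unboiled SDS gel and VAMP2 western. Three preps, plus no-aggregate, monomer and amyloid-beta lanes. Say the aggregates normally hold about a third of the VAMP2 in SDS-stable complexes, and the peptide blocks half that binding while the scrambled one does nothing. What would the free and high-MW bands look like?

Taking the VAMP2-only free band as 100%, you'd expect about 67% with aggregates plus scrambled peptide and about 83% with active peptide, with the high-MW smear falling by half. The no-aggregate lane should lack that smear, as should the monomer and amyloid-beta lanes if binding is specific.

Leftover oxidised dopamine could undo this by crosslinking VAMP2 regardless of peptide. But size exclusion removes the free small molecules before VAMP2 goes in, so there should be far too little to matter, and both peptide lanes share the same prep.

So the simple picture holds: a modestly stronger free band and, easier to see, a high-MW signal about half as intense.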